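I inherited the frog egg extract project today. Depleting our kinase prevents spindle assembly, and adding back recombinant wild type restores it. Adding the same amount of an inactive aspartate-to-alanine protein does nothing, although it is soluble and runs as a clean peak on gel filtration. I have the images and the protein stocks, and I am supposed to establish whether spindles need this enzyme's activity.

What has that alanine actually removed? A clean peak suggests folding, but the protein could still have lost a conformation its partners recognize. PKCα is my warning. D463N is primed, yet binds ATP over a thousand times more weakly than wild type and acts differently in cells. D463H is just as inactive but matches or exceeds wild-type behavior.

So I need more substitutions, and I'll purify histidine and asparagine versions and confirm they are inactive. I'll titrate ATP and ADP against every protein, then put the extract's ATP concentration into [ATP]/([ATP] + Kd) to estimate occupancy. Each goes back at the endogenous concentration, beside wild type and buffer.

If any mutant restores spindles, assembly can proceed without its catalysis here, though overshooting wild type would make me suspect a bypass. If all fail, including one regulated normally, I'll seek support from acute inhibition, which can itself alter conformation.

Experience elsewhere is mixed, and this may not carry over to extracts. I'll check localization and partner binding to see which mutant really tracks wild type.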